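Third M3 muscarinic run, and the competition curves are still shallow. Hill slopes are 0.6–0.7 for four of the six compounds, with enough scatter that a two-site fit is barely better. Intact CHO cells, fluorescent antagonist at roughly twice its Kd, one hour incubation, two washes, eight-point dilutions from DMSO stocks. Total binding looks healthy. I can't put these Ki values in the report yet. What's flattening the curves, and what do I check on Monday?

My first suspect is that the assay isn't measuring equilibrium binding. Many M3 antagonists dissociate slowly, so an hour may be too short, and two washes add variable tracer loss. That readily explains scatter and shifted IC50s, though slopes this low may have a second cause. These are the candidates, in the order I'd check them.

- Incubation and washing may be distorting the curves. Extend to four hours and read without washing if your detection allows, or keep washes fast and ice-cold.

- The dilutions may be wrong. Carryover down the series or precipitation at the top both flatten curves. Dilute in neat DMSO with fresh tips, then transfer into buffer with 0.1% BSA at constant final DMSO.

- Tracer may be accumulating inside cells, where only some competitors reach it. If atropine displaces more than membrane-impermeant N-methylscopolamine, reduce the tracer concentration or temperature.

- The slopes may be real. Agonists can give shallow curves through multiple affinity states and internalisation, while allosteric compounds may plateau above nonspecific binding.

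Before Monday, check whether the four share agonist activity or high lipophilicity, and whether their curves reach both plateaus. Eight points often define a slope poorly and rarely support two sites.

On Monday, run two shallow compounds, one well-behaved compound, atropine and N-methylscopolamine as fresh 12-point curves. Read matched plates at one and four hours, with 10 µM atropine defining nonspecific binding. If slopes recover only at four hours, it was kinetics. If both plates recover, it was dilution or curve coverage. Shallow reference curves point to the assay itself, so tackle washing and uptake next.

If only your compounds stay shallow, test them for agonism in a calcium assay and for allostery by tracer dissociation. Meanwhile, report those four as IC50 with Hill slope and maximal displacement, since Cheng–Prusoff isn't justified.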